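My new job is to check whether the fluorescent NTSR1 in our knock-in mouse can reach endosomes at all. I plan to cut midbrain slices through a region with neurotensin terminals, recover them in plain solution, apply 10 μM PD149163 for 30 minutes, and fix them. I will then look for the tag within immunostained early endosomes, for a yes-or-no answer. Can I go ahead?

The usual objection is mislocalization through overexpression, but this knock-in uses the receptor's own promoter.

I do notice that the sample contains a counterpart of what I am adding, and so may be partly treated beforehand. An enzyme purified from bacteria can similarly arrive carrying a metabolite that mimics its inhibitor. Slicing probably releases neurotensin and internalizes some NTSR1 early, shrinking any difference attributed to the drug.

But that error needs a comparison with a baseline, and I am making none. A tagged receptor inside an endosome answers my question whether native peptide or PD149163 sent it there. Early uptake would itself demonstrate the ability I am testing.

I will run it as written, with 30 minutes of ordinary recovery at 33 °C, then agonist, fixation and staining, and report whether the tag reaches endosomes.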